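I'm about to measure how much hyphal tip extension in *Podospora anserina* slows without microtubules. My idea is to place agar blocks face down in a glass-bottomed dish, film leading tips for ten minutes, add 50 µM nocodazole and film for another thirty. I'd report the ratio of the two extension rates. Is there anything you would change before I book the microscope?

First, titrate nocodazole against fluorescent tubulin in that very mount, trying 30, 100, 175 and 350 µM beside matched DMSO controls. Your 50 µM could understate the slowing, because bundles in this preparation outlast 175 µM, while 350 µM swiftly removes nearly all of them. This rests on pictures without measurements, and findings aren't uniform across labs, so let your own series decide. Use the lowest dose that clears, adding a washout recovery check if it is 350 µM, and calculate ratios only for tips that have lost their bundles.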